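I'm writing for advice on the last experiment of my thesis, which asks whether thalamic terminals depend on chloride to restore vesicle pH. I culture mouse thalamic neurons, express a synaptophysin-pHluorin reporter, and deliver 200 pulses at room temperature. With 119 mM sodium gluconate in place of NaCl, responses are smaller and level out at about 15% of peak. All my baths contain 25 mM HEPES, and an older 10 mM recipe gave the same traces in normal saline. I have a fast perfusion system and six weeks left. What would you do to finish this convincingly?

Spend most of that time finding out whether the plateau survives a change of buffer and substitute. Your older recipe shows that HEPES matters little when chloride is plentiful, but this does not carry over to low chloride. There, vesicles seem to receive only a limited supply of protons, and the buffer taken up at endocytosis determines how far their pH falls. Identical HEPES in both baths cannot reveal this.

Begin by making chloride, gluconate and methanesulfonate salines at 5 mM HEPES and again at 25 mM. Keep all six, even though gluconate's own buffering looks trivial on paper. The plateau can disappear either when HEPES is lowered or when non-buffering methanesulfonate is used.

On recording days, label with a luminal VGAT antibody so that you can treat inhibitory terminals as a separate population. Switch baths at the last moment to minimise changes in the cytosol. To allow for your smaller responses, express each trace as a fraction of its rise from baseline to the final pulse, and fit an exponential that decays to an adjustable level, P.

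Then use your fast perfusion to time acidification without the contribution of retrieval. Step into MES saline at pH 5.25 right after the final pulse, collect images at around 5 Hz, and fit the decline of the unquenched signal. Controls should have a time constant of roughly 5 seconds. Repeat the step on resting terminals to obtain background and switching speed.

Wherever a plateau proves internal, estimate pH = 7.09 − log10(1/q − 1)/1.35, where q = f(5.6) + P × [f(7.3) − f(5.6)] and f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))). Your 15% would mean about pH 6.4.

If all four low-chloride baths slow acidification but only some leave a plateau, write that chloride accelerates acidification and that the endpoint depends on buffering. If all four leave one, pursue incomplete retrieval, altered free calcium and an actual chloride requirement. The mechanism is an inference from limited hippocampal work, so treat it as a prediction to test in thalamic neurons.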